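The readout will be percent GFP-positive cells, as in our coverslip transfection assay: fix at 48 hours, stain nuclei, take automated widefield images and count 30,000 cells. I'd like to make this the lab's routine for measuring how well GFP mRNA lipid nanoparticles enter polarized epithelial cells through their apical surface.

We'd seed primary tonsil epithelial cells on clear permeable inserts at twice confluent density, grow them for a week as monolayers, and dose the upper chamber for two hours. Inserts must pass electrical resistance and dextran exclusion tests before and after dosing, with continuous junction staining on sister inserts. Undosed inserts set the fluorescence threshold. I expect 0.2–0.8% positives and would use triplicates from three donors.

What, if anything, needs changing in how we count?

At 0.2–0.8%, a count of 30,000 cells yields 60–240 positives, with a relative sampling error of about 6–13% per insert. That is adequate with triplicates from three donors. Undosed inserts account for cell and membrane autofluorescence, so neither the sample size nor the threshold needs changing.

The remaining question is whether those positives represent apical entry. Resistance and dextran tests exclude widespread leakage, but both average over the whole insert. Sister inserts show that junctions generally form, without showing their state around the cells that turned green. A culture could pass all three tests while a few cells per thousand have exposed basolateral membrane, and that is the size of the entire expected signal.

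Such cells are plausible here. Sealing can be imperfect at the rim and at small gaps, and seeding at twice confluent density may leave poorly polarized cells on top of the monolayer. These overlying cells would meet the full dose without affecting the barrier at all. If just 1% of cells were exposed in these ways and half were transfected, the assay would read 0.5% with no apical entry.

Widefield counts of nuclei and GFP cannot reliably distinguish that outcome from true apical delivery, and counting more cells would not help. The position of each positive is needed, although its appearance at 48 hours cannot exclude a transient opening during dosing.

The count should therefore be made by location before it becomes routine. Stain junctions on the dosed inserts themselves, and revisit the GFP-positive cells with optical sections. Report positives within the intact single layer, over the total cells in those regions, as the estimate of apical transfection, and tally those at rims, gaps or piled-up patches separately.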